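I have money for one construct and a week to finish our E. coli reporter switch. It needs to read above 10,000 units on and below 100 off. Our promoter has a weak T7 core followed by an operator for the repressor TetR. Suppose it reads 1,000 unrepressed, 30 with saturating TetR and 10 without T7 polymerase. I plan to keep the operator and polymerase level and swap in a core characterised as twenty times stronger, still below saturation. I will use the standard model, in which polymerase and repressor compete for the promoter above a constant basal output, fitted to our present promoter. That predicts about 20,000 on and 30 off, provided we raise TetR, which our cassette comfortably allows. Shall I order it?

The prediction of 30 off comes from treating that reading as a constant background, so I should check whether it is one. In the competition model, bound repressor excludes polymerase completely, and enough repressor drives output down to the basal level. My reporter reads 10 without polymerase but 30 with saturating TetR. That leaves 20 units which need T7 polymerase and which more TetR cannot remove.

Could I just be short of repressor? Not if it is truly saturating. Could the 20 come from T7 transcription starting elsewhere on the plasmid? That is possible, and it would stay constant when I changed the core, but I have no evidence for another start site. The simpler explanation is that polymerase sometimes fires despite TetR. With the operator downstream of the core, and T7 polymerase known to be good at getting past bound proteins, that seems physically reasonable.

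If so, the leak belongs to the promoter and should grow with it. My present signal above background is 990 on and 20 off, about fiftyfold repression. A core twenty times stronger gives roughly 19,800 on and 410 off. Staying below saturation supports the on prediction, but gives me no reason to expect the leak to stay put. Raising TetR only fills an operator that is already full.

Would an intermediate core work? Reaching 10,000 takes about a tenfold increase, which puts the off state near 210. I need better than hundredfold repression, and changing strength alone leaves me at about fifty. The scaling may not be exact, but I think failure is considerably more likely than success.

I won't order this version. I will spend the construct on the stronger core together with TetR control of T7 polymerase expression, replacing the constitutive source and aiming for the same polymerase level when on. Cutting polymerase about fivefold in the off state should bring 410 down to about 90, and a tight tet promoter should do better. Matching the on level remains a risk, but this design has a credible route to both thresholds.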